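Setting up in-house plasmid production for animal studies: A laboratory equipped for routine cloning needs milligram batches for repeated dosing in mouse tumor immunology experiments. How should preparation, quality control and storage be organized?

Use endotoxin-free gigaprep kits, and make one pooled lot per construct for each study, with 30% extra. Prepare control vector identically, since contaminants affect immune readouts.

- Grow a fresh colony from a verified glycerol stock in DH5α, or NEB Stable for repeats. About 2.5 liters of LB yields up to 10 mg of high-copy plasmid.
- For intratumoral dosing, extract three times with 0.03 volumes of TE-equilibrated Triton X-114, then isopropanol-precipitate, since kits may leave tumor-slowing immunostimulants that endotoxin assays miss. How often is uncertain, so compare tumor growth with saline, kit-only and extracted vector.
- Dissolve at 1 to 2 mg/ml in endotoxin-free saline and sterile-filter, using certified pyrogen-free plastics, because autoclaving leaves endotoxin.
- Require correct whole-plasmid sequencing, A260/280 of 1.8 to 2.0, over 80% supercoiled DNA and endotoxin below 0.1 EU/µg, ideally 0.01, by spike-controlled LAL.
- Store single-use aliquots at −20°C, or −80°C long term, retaining one per lot for troubleshooting.

Beyond a few tens of milligrams, outsourcing is often cheaper once labor is counted.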